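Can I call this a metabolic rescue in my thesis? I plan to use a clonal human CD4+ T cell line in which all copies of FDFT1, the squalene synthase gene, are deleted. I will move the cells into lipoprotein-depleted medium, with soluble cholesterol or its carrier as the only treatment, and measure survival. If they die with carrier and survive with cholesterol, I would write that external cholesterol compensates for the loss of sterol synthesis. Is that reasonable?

Yes, that is the right reading. An add-back shows bypass when the original block remains in force, and yours does.

The interpretation goes wrong when the supplement also undoes the block. In activated primary human CD4+ T cells, 25-hydroxycholesterol represses SREBP-2 targets and suppresses IL-10, and giving soluble cholesterol with it restores both. Someone running that experiment needs to measure the target transcripts in the rescued cultures, because the return of IL-10 alone does not show that cholesterol was lacking.

Your cells have no FDFT1 gene, and you are adding no oxysterol. There is no inhibitor for cholesterol to oppose inside the cell, and none for the supplement to hold outside it. Whatever happens to SREBP-2 activity, the cells cannot make squalene synthase, so sterol synthesis stays interrupted in both arms. Your planned comparison also already accounts for the carrier.

Run the survival assay as you describe. If only the supplemented cells live, write that external cholesterol compensates for the loss of sterol synthesis in this line.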